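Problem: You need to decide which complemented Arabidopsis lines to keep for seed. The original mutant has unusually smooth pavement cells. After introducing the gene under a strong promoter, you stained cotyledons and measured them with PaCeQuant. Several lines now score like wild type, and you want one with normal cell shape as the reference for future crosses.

Possible cause: Some lines may have overshot. Automatic segmentation can skip or fragment large cells with pronounced lobes, making excessive lobing score as perfect rescue. Recognizing the smooth parent proves sensitivity only to lobe loss, and rerunning statistics on the exported cells cannot recover absent ones.

Action: Before discarding any line, view its outlines over the micrographs and count the failures. Then code the images, including wild type, rule a diagonal across each, and manually outline every intact, focused cell along it. Aim for 60 to 100 cells from at least seven plants per line, in each of two or three replicates. Calculate area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Within this sample, check whether the skipped cells are larger or have lower ratios.

Decision: Compare each line with wild type at the plant level, using both methods. Trust the manual values if skipping tracks shape or the answers differ. Keep a line whose manual confidence interval excludes meaningful departures in both directions. This failure is not widely documented, so let your own images show whether it applies.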